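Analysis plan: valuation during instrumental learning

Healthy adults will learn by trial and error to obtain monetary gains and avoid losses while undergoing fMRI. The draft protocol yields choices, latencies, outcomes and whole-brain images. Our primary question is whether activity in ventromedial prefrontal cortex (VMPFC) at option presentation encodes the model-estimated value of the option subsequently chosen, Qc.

We will add a confidence rating to every trial and make it compete with Qc in a single GLM. Confidence covaries with both Qc and VMPFC activity, so omitting it could inflate the value effect. Participants will report their probability of having chosen the better option (50–100%) before feedback.

Qc will come from the best-fitting of several learning models, including context-relative and confirmation-biased variants, provided that it reproduces the learning curves.

After estimating the conventional effect without confidence, we will enter Qc and confidence as modulators of one cue regressor spanning gains and losses. Both will be z-scored within participant and run, with no serial orthogonalisation. Responses, ratings and feedback will be modelled separately.

Coefficients from an independent VMPFC mask will undergo one-sample tests and a paired comparison. Value coding beyond confidence will be claimed only if Qc remains significant. We will report the predictors' correlation and refit by condition.

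A null Qc effect will not establish absence, because ratings may capture internal value better than fitted models do.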